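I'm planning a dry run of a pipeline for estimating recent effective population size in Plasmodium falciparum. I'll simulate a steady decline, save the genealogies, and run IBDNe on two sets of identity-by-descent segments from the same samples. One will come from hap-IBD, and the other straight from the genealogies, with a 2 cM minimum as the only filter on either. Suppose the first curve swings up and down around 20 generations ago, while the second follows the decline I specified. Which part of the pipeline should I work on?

Work on the caller, and start by replacing hap-IBD with hmmIBD. The obvious reading is the right one here.

There is a similar-looking problem in which blaming the caller would mislead you. In simulations of shrinking P. falciparum populations, IBDNe often dips around 20 generations ago even with accurate calls. Part of that dip comes from immediate relatives, whose shared segments trace to an ancestor under 1.5 generations back. Removing those segments greatly reduces it, although results differ between labs and the effect needs checking in each setup.

In your scenario, however, the true segments give the right curve with no filtering by age. Both runs contain the same relatives and use the same estimator. What differs is how the segments were obtained, so proceed as follows.

1. Keep the simulated samples, markers and IBDNe settings fixed, so that any change can be traced to the caller.
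2. Call segments with hmmIBD. For phased haploid genomes at about 25 SNPs per cM, your 2 cM minimum works. Allow extra computing time, because it is about 100 times slower than the fastest callers.
3. Run IBDNe on the new calls, and plot the result alongside the true-segment curve and the history you specified.
4. Inspect the older generations as well as the swings, since most of the alternatives to hmmIBD also greatly inflate older estimates.

You could tune hap-IBD's marker-density thresholds, which were chosen with human data in mind, but that helps only partly. Raising the minimum to 4 cM smooths some callers' curves, at the price of wide intervals or underestimates further back in time.

Nothing in this comparison calls for removing relatives. Keep all your samples, switch to hmmIBD, and use the true-segment curve as your benchmark.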